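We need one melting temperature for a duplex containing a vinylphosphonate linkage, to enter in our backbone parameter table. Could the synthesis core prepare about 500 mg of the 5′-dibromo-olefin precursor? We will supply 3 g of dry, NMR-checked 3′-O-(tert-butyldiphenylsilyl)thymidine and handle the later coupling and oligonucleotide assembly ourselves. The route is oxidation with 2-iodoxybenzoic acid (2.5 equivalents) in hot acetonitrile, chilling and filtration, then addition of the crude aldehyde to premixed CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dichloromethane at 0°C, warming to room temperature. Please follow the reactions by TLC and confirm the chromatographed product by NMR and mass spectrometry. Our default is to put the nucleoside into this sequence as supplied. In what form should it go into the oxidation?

As supplied, the nucleoside has a free 5′-alcohol, a silylated 3′-oxygen and an unprotected thymine N3–H. The case for changing its form rests on whether that imide, or the silyl group, would fail in either step.

IBX in hot acetonitrile oxidizes primary alcohols much more readily than it attacks thymine, and the bulky silyl ether should tolerate its mild acidity. Overoxidation is limited by dry starting material and stopping when TLC shows conversion. Chilling and filtration remove most of the poorly soluble oxidant and its reduced form.

The olefination is the more searching test. The imide could protonate some ylide, but two equivalents of CBr₄ and four of PPh₃ provide up to two equivalents of it, and there is no strong added base to drive N3 chemistry. The accompanying dibromophosphorane could convert leftover alcohol into a bromide or an anhydronucleoside, or activate a base carbonyl. However, the monitored oxidation should leave little alcohol, and aldehyde capture at 0°C should be much faster than attack on thymine.

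The aldehyde itself could hydrate, epimerize at C4′ or eliminate the 3′-silyloxy group. Using it crude with cold, preformed reagent limits those routes, and N3 protection would prevent none of them. A TLC spot alone could mislead, but the two-bromine isotope pattern, vinyl proton, sugar couplings and retained N–H should distinguish the intended product from these alternatives.

There is also ample room for losses. Three grams is about 6.2 mmol, corresponding to nearly 4 g of dibromo-olefin, so 500 mg requires only about 13% overall yield. Protecting N3 would add two operations, and the later coupling and assembly give no evident reason to pay that cost, since thymine is normally carried through oligonucleotide synthesis unprotected.

The nucleoside should go into the oxidation as supplied, with N3 unprotected, and the sequence should proceed as planned.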